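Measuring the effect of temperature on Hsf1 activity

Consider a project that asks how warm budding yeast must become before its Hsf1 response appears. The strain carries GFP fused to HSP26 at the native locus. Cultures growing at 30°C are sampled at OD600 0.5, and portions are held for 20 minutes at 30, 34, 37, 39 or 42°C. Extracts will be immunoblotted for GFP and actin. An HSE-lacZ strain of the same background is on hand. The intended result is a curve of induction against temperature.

The choice of reporter needs special care when an experiment spans different kinds of stress. Tagged Hsp26 may show glucose starvation and almost ignore peroxide, while a synthetic HSE-lacZ construct may do the opposite, although heat induces both. Such surveys need both types, each qualified for every stress, with no requirement that they agree.

In this project, every treatment is a heat treatment of exponentially growing cells. A heat control therefore tests the very response being measured, and the standard procedure with a single main reporter is appropriate.

1. Grow at least three independent cultures, allowing several doublings after dilution from the overnight stock. Hsp26 is abundant in stationary cells, and carryover would raise the baseline.

2. Divide each culture into equal volumes in identical vessels, and place them in water baths at the chosen temperatures. Handle the 30°C portion exactly like the rest.

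3. Harvest all portions after 20 minutes, prepare extracts, and load equal amounts of protein. Keep each culture's series on one blot and avoid saturated exposures.

4. Divide each GFP band by its actin band. Divide that value by the corresponding value for the 30°C portion to obtain fold induction.

5. Check that the high temperatures give a clear increase, ordinarily severalfold or more. Results with these reporters vary from one laboratory to another, so this should be seen in the strain actually used.

6. Plot fold induction against temperature, showing the individual cultures, and identify the lowest temperature that gives a reproducible rise.

7. If independent support is wanted, repeat the control and a strongly inducing temperature with the lacZ strain, measuring activity per milligram of protein. Expect agreement in direction, though not necessarily in size.

Report the curve as heat induction of Hsp26-GFP, bearing in mind that factors such as Msn2 also act on this promoter. Piloting further reporters against other stresses is unnecessary for this question.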